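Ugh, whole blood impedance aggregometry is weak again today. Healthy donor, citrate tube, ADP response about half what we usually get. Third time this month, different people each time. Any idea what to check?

My first bet is the ADP, since the problem comes and goes across different donors, with sample timing and handling close behind. The quickest check is to run one sample with today's ADP, freshly reconstituted ADP and a second agonist such as TRAP-6 or collagen. If fresh ADP restores the response, you have your answer. If everything is weak, look at the blood or the instrument.

1. The ADP may have deteriorated through repeated thawing or sitting warm. Freeze single-use aliquots, keep the thawed one cold and check the dilution. Usual final concentrations are 6.5 µM on Multiplate and 5 to 10 µM on Chrono-log.

2. The blood may be too fresh, too old or roughly handled, and ADP responses are often the first to suffer. Rest it for 30 minutes at room temperature and test at a consistent time, ideally within two hours. Avoid ice, rockers and pneumatic transport, and invert gently just before pipetting.

3. Free calcium may be too low. Check for underfilled tubes or 3.8% citrate in place of 3.2%. If your method uses saline with calcium for citrated blood, make sure nobody substituted plain saline.

4. The measurement may be at fault, especially if one channel is consistently low. Confirm 37 °C, prewarmed diluent and a spinning stir bar, then swap channels and try a clean electrode or another lot of test cells.

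5. The donors may simply be low responders. Get a platelet count, since low-normal counts reduce the signal, and ask about recent medication, including NSAIDs and SSRIs.

Before using more blood, compare the three bad days with your good ones for ADP batch, operator, tube lot and time from draw to test. If nothing stands out, draw a known good responder into both citrate and hirudin. Hirudin preserves calcium and usually gives stronger, steadier responses, so it is a good fallback, although it needs its own reference range.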